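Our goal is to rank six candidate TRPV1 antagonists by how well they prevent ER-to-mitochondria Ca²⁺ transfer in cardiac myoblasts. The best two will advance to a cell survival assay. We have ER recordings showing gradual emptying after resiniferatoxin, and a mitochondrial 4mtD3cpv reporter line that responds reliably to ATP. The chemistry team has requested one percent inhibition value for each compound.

Slow ER leaks can raise matrix Ca²⁺ too little for 4mtD3cpv to register, despite good ATP responses, leaving only noise to rank. We will therefore use the more sensitive mito-R-GECO1, titrate resiniferatoxin up to 10 µM, and record the first several minutes, because the rise reverses by 30 minutes. Responses will be background-subtracted (F − F₀)/F₀, where F₀ is baseline, minus the matching agonist-free control. Inhibition will equal 100 × (1 − response with compound/response without compound). Because supporting evidence is narrow, we will first confirm a measurable uninhibited rise that matrix pH cannot explain.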